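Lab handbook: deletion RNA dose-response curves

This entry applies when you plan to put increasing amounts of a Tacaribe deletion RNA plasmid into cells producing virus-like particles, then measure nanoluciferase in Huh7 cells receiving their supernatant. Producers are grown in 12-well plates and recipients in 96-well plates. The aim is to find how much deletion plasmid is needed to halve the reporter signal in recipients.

Build the curve from untransfected recipients, and run helper-supplied recipients beside them. At the recipient dose and timing given here, nucleoprotein (NP) and polymerase (L) increase the light but remove most of the visible inhibition, even from supernatants depleted of minigenome. A curve from those wells alone could miss the halfway point entirely.

1. Give producers 25 ng NP and 100 ng L plasmid per well with the other assay components. This helper supply is limiting but workable.
2. Add the deletion plasmid series, including zero, and balance total DNA with empty vector so that transfection load stays constant. Include producers without L to establish background.
3. Leave one recipient set untransfected and give the other 15 ng NP and 55 ng L per well. The pair shows how much the helpers alter the curve.
4. Transfer supernatants at 72 hours. Include the zero-dose sample neat and diluted 1:3, 1:10 and 1:30, because a useful readout must respond to reduced input.
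5. Wash after uptake and measure spare wells straight away, since enzyme made by producers also gives light.
6. Read the plate after another 72 hours. Low counts are normal without helpers. What matters is that the dilution series declines accordingly and sits clearly above background and carryover.
7. If it fails, try reducing the producer helper amounts in proportion to well area, to about 2 ng NP and 8 ng L, and titrate to the smallest dose that reads clearly. This is not a guaranteed fix. Before believing any flat curve obtained with helpers, require a response to dilution and to a known inhibitory defective genome.
8. If it passes, subtract background and normalize to the neat zero-dose sample. The values reflect lost delivery together with any interference continuing in recipients. Fit the untransfected series and report the dose at which it crosses 50%.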